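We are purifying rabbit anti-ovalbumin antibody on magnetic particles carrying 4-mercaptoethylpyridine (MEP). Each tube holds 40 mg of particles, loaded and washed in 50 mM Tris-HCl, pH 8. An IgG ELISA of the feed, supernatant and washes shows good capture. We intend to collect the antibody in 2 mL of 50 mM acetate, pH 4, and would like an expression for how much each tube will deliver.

Start with what happens in the tube. Acid charges the ligand, which repels the antibody, but released antibody stays beside the particles and can bind again.

1. Define the bound amount as B = feed − unbound − wash antibody.
2. Let C be the antibody concentration in an eluate of volume V. Assume that particles of mass m retain KCm, where K depends on the buffer.
3. Conservation of mass gives B = CV + KCm.
4. With c = m/V, the released fraction is f = CV/B = 1/(1 + Kc).

You therefore control two things, the buffer and the particle concentration.

The buffer matters most here. At your 20 mg/mL, expect 50 mM acetate to release less than a fifth. With 0.5 M acetate at the same pH, K is about 0.017 mL/mg, giving roughly three quarters. Stronger acetate buffers better, and its salt may also weaken binding. Taking dilute acetate down to pH 3.5 is unlikely to help.

Concentration comes next. Even in strong buffer, the formula predicts only about half at 60 mg/mL, so keep your 2 mL volume.

Prepare 0.08 M sodium acetate plus 0.42 M acetic acid and adjust to pH 4. Resuspend fully, mix for ten minutes, and collect the liquid on the magnet. Repeating this gives a total of 1 − (1 − f)², or about nine tenths.

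Stronger buffer also releases contaminants, so expect purity near three quarters. At 1 M, elution may add no purification, and eluates may precipitate after freezing and thawing.

These values rest on one adsorbent, and results elsewhere are mixed. Test 0.05–1 M acetate on aliquots at your own loading and concentration, measure f by ELISA, and fit K = (1/f − 1)/c for each buffer. Check albumin by SDS-PAGE and keep the weakest buffer that meets your yield target.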